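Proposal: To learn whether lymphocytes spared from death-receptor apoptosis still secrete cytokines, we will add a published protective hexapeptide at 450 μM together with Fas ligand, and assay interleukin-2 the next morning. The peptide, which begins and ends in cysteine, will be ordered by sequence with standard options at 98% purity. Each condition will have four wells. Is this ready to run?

Review: The plan borrows a published activity while leaving the supplier to decide part of the molecule. Matching residues don't guarantee matching behaviour, because papers often omit end groups from a peptide's name. Here, standard options mean free ends, and a cysteine-ended peptide that protects when capped can badly injure lymphocytes without its caps. Although that injury is sparsely documented, it is the outcome to expect at this dose. You could read low interleukin-2 as silence from rescued cells when the cells were actually dead.

So it isn't ready. Confirm the termini in the source's methods, order the peptide and controls N-acetylated and C-amidated, and verify both on the certificate. Titrate the reduced peptide alone overnight from 10 to 600 μM, and collect supernatants only at doses that leave at least about 90% viability.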